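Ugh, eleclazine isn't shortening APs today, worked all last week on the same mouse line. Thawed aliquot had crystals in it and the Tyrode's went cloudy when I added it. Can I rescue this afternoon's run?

Probably, yes. The eleclazine has precipitated, so your cells are getting much less than you intended. Discard the cloudy Tyrode's, since filtering won't restore the dose, and flush or replace the line and clean the chamber.

Assuming it's a DMSO stock, warm another aliquot to 37 °C, then vortex and sonicate for five to ten minutes until no crystals remain. If they persist, the DMSO may have absorbed water, so remake it from powder at 10 mM in a fresh bottle. Add it to warm, rapidly stirred Tyrode's at last week's concentration, keeping DMSO around 0.1%.

Check it against a dark background after ten minutes. If a clear stock still clouds the buffer, recheck your dilution and add DMSO alone to some warm Tyrode's. Cloudiness there means remaking the buffer. Otherwise, use a more dilute stock or a lower final concentration.

Test on a fresh coverslip, and carry on if shortening matches last week's, excluding today's earlier drug recordings. If you can't get a clear solution, use the cells for vehicle controls. Ranolazine is an unreliable substitute, because at 30 µM it can lengthen mouse ventricular APs despite blocking late sodium current, probably by acting on other channels.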